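For roughly ten minutes after peroxidase and peroxide are added, digested tissue matrix can grow dimmer, possibly through oxidation. Researchers making gels from silk and this matrix follow crosslinking as a rise in fluorescence, so the fading makes them underestimate it. A peroxide-free blank misses the loss.

Damaged cochlear tissue does the opposite. It can brighten without any calcium indicator, probably because its supporting cells shrink and change its optics, and so exaggerate a calcium response. The mechanisms differ, but each intervention moves the background, and only target-free material given that intervention reveals by how much.

Use these cases in the following exercise.

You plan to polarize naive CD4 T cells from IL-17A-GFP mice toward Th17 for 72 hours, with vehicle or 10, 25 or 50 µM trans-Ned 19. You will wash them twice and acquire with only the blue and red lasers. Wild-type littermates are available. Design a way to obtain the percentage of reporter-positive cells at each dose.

The solution starts by asking what the intervention does to cells with no reporter. Drug loading takes the place of peroxide or injury, and GFP that of the crosslinks or indicator. The analogies can't supply the direction, which must be known: trans-Ned 19 fluoresces, and can add to the GFP channel even when the UV laser is off. As in the cochlea, any error would be upward, though whether it appears with only blue and red lasers has to be measured. A vehicle gate can yield apparent IL-17A induction that grows with dose and repeats in every mouse.

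Culture wild-type cells in all four conditions, with identical polarization, washes and detector settings. Draw four gates, each at the 99.5th percentile of one wild-type sample. Score the 25 µM reporter cells against the 25 µM gate, and likewise for the rest.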